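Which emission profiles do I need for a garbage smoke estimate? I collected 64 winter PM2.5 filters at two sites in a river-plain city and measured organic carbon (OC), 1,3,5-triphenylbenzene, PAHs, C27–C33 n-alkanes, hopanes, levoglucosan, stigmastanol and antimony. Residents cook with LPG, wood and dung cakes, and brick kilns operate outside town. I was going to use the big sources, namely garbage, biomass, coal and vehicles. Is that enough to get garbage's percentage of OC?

Add LPG, using a natural gas profile if you cannot find a suitable one. Leaving it out can make garbage about one and a half times as large, even when gas accounts for just 1–2% of OC.

The reason is that chemical mass balance solves C_i = Σ_j F_ij S_j for all markers together, where F is marker per unit OC and S is source OC. Gas can have very high F values for PAHs. A source with lower values must contribute much more carbon to replace it, and the solver will tolerate a poorer triphenylbenzene match to satisfy several shared species.

I would work in this order.

1. Build the base run with gas included. Before dropping any small source, confirm that its share of every fitted marker, F_ij S_j/C_i, is small.
2. Keep triphenylbenzene, PAHs and odd and even alkanes in the fit. Consult the modified pseudo-inverse normalized matrix to learn which ones determine garbage.
3. Try a kiln profile and test its collinearity with biomass. If you must exclude it, explain that kiln OC may land in other sources or the remainder.
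4. Run an otherwise identical model without gas and compare every source, including coal. Expect R² and χ² to be of little help alone. Your knowledge of local LPG use counts, as does excess modelled triphenylbenzene, which hints that garbage has absorbed something else. Do not pick a run because it apportions more OC.
5. Substitute garbage profiles, then biomass profiles, one per run. Smouldering can nearly double garbage, and biomass choices can change biomass severalfold. Use your stigmastanol to support a dung component.
6. Check triphenylbenzene against antimony qualitatively. A moderate correlation is all you should expect.

Publish the base percentage with the spread from these runs. The sizes above are weakly established, so let steps 4 and 5 show what holds in your city.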